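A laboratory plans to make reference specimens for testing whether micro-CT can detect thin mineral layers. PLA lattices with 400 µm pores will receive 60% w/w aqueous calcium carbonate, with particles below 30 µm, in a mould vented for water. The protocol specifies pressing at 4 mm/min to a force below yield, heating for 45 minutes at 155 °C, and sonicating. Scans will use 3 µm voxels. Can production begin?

The protocol treats the final force as the measure of filling, although the material being pushed can lose liquid throughout the stroke. In any such arrangement, the consistency of a suspension depends on elapsed time. What begins as a pourable mixture may become a firm plug that bears the load without going anywhere.

In this case the vents have 75 seconds to release water during a 5 mm stroke. Pressing so slowly leaves the lattice sparsely coated, probably because the carbonate stiffens outside it. The evidence is preliminary and does not say how sparse the coating will be. Nevertheless, a scan showing little internal mineral could be taken as a failure of the instrument when it was an accurate picture of the specimen.

Production should wait for one amendment. Infiltration is governed by plunger speed even when the particles fit easily through the pores, so replace 4 mm/min with 100–200 mm/min, sustained until the target force. Use a spare to check for overshoot, lowering the stop trigger if necessary. Then verify a finished specimen independently of the scanner. The coating should make up roughly 6–8% of its final mass, and electron micrographs of a section should show around 60% coverage. If it falls well short, pressing speed is the first thing to check.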